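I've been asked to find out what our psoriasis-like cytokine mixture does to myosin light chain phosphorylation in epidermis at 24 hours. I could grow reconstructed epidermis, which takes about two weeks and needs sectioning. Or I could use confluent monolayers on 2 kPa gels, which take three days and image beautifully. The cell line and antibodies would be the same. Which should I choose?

The quicker option gives me a soft substrate but no upper layers. I'd be assuming that the mechanical surroundings can be summed up in one number. Yet what a cell is fastened to, and how mature it is, can determine where a signal resides and whether a treatment builds it or removes it.

On a gel, my cells would pull on matrix adhesions, and those grow with inflammation. In tissue, much of the diphosphorylated myosin lies along the borders of differentiating cells, and those junctions weaken. I can't call that a proven mechanism. Still, this mixture raises phospho-myosin in monolayers even at 0.5 kPa and lowers it in stratified cultures, so saving time would probably cost me the correct sign. Seeing junction breakdown and nuclear YAP on the gels wouldn't validate them, since tissue shows both while its phospho-myosin falls.

I'll grow the epidermis. I'll stain phospho-Ser19 and phospho-Thr18/Ser19, learn the untreated pattern first, then compare background-subtracted intensity and border continuity by layer. As the decrease is documented mainly in one line, I'll confirm it in independent cultures. A few monolayers, where I expect a rise, will serve to show that the cytokines work.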